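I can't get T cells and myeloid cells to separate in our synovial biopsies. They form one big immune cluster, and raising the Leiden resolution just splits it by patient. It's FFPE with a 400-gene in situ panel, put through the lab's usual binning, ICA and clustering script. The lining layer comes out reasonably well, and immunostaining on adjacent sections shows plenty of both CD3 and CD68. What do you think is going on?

My best bet is that your bins are mixing the two. T cells and macrophages sit close together in the sublining, so their bins cluster as one infiltrate even if ICA has separated the signals. Leiden then has only patient differences left to split on. The lining survives because it forms its own compartment.

The quickest test is to plot raw CD3D, CD3E and TRAC transcripts against CD68, CD163 and C1QA in one infiltrate, with your grid overlaid, and then inspect those genes' ICA loadings.

- If separate T and myeloid components already exist, clustering is burying them, so map their scores directly. Drop components that track depth or technical differences, or apply Harmony before building the neighbor graph. Harmony won't unmix shared bins, though.
- If T cell transcripts are scarce where CD3 staining is strong, detection is the problem, as often happens in FFPE. Confirm that the markers survived the script's gene filters, compare them with negative probes per patient, and pool several into one score. Smaller bins would make this worse.
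- If the markers occupy different bins but load together, ICA is spending its components elsewhere. Refit on immune-rich bins alone, sampling patients equally. Ask for plenty of components and merge redundant ones afterward.
- If the transcripts form separate little patches within shared bins and load together, the grid may be too coarse. Try 20 to 40 µm bins with less smoothing, provided you keep roughly 20 counts per bin. Cell-sized bins can be so sparse that components describe single genes. The limit probably varies with tissue and panel, so count the genes with an absolute loading z-score of at least 3 per component, and stay above the width where single-gene components multiply.

Assuming the markers are detected but load together, I'd next try the immune-only refit at a few bin widths. If that fails, segment nuclei on DAPI with only 1 to 2 µm of expansion, which sacrifices counts for cleaner identities. Alternatively, run RCTD with a synovial reference such as the AMP rheumatoid arthritis data and report fractions per bin. Either way, check the result against your CD3 and CD68 staining at the level of aggregates, since individual cells won't match between sections.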